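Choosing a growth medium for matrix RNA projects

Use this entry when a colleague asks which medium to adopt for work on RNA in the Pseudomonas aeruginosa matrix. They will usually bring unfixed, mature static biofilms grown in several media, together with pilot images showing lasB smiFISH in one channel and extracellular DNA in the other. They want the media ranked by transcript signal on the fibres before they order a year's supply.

1. Set aside rankings from untreated biofilms, because fibre DNA hides bound transcripts from probes.
2. Before hybridisation, incubate replicates with RNase-free DNase I (0, 0.02, 0.05 and 0.1 mg/mL, 37°C, 30 minutes) and rinse. Partial digestion, usually at 0.05–0.1 mg/mL, uncovers the RNA.
3. Select the lowest common dose that gives clear labelling and unbroken fibres, since excess enzyme dissolves them.
4. Rank media only under identical digestion, controls included, because brightness reports accessible RNA and changes with dose.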